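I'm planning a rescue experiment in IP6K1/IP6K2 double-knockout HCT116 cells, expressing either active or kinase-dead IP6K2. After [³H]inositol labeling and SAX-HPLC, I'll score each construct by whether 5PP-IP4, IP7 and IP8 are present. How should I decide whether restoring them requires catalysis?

Scoring mere presence could make the dead kinase look active. These knockouts lack detectable IP7 and IP8 but retain an unidentified signal at the 5PP-IP4 position.

Include empty-vector knockout and parental cells. Use 5PP-IP4 and I(2,3,4,5,6)P5 standards to integrate the two minor peaks separately, since IP6K loss raises the latter. Normalize to lipid counts, then subtract the empty-vector value. Call only that difference IP6K-dependent, without equating it with 5PP-IP4, as rescue might shift the remnant too. Score rescue by a rise above empty vector together with the return of IP7.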